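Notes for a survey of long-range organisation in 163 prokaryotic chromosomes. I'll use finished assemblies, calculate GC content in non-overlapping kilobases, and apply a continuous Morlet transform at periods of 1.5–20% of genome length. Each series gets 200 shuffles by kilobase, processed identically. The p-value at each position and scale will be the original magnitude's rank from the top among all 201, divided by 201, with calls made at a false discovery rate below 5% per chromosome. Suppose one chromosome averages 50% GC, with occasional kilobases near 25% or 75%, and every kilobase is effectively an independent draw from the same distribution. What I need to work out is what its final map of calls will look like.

Independent kilobases have no long-range organisation, so the obvious expectation is an empty map.

The Morlet filter does oscillate, however, and a kilobase at 25% or 75% GC will spread into a patch of raised magnitude that can look like a local cycle. For that to generate excess calls, such patches would have to be stronger in the original than in the shuffles. Here every shuffle contains the same outliers and passes through the same filter. Because the kilobases are independent and identically distributed, the original order is statistically just one more shuffle, and its rank at any point is uniform across the 201 possibilities.

On average, about 5% of points will have unadjusted p-values below 0.05, clustered because neighbouring coefficients overlap. The smallest possible p-value is about 0.005, and a Benjamini–Hochberg cutoff at that level would need roughly 10% of the map to reach it, against the 0.5% expected.

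The expectation holds. Despite blobs in the raw transform, the final map will almost certainly be blank.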